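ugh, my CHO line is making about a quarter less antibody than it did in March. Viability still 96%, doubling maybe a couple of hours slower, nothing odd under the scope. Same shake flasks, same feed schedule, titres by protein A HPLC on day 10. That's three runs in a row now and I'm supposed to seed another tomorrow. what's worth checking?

Check passage number first. CHO lines often lose expression over months in culture while looking healthy. Thaw an early vial today, seed tomorrow as planned, and compare the two after two or three recovery passages.

Meanwhile, rerun a frozen March supernatant. If that also reads a quarter low, suspect the protein A column or standard.

Then compare viable cell counts across runs, because slightly slower growth can add up. Less antibody per cell per day suggests drift, while normal output from fewer cells points towards medium or feed lots, CO2, temperature or shaking. Add a flask with different lots tomorrow if you can.

If the early vial restores titre, switch to it and cap culture age at around 60 generations, or sooner if the decline began earlier.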